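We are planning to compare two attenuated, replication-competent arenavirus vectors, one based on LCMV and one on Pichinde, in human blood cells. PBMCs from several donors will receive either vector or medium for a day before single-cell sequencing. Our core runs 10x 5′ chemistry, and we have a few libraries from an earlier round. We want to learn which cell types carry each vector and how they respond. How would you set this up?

The usual approach is to order virus-specific primers and write off older libraries, because arenavirus RNAs have no poly(A) tails. This badly underestimates the standard kit. Its oligo-dT captures these RNAs, perhaps by internal priming, though the mechanism is unsettled. After a day at a multiplicity of one, expect about a third of monocytes to score positive.

1. Start by realigning your earlier libraries as described below. For new ones, leave the supplied primer unchanged and aim for at least 30,000 reads per cell.
2. If you need rare dendritic subsets, enrich HLA-DR-positive cells before loading. Even then, 3,000 cells will yield only dozens per subset. Without enrichment, abundant lymphocytes will lower the overall positive fraction.
3. Append each vector's NP, GP, L, Z and transgene coding sequences to the human reference as annotated genes, and align every sample, including mocks. This step matters most, since a human-only reference leaves vector reads uncounted.
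4. Score a cell positive when any vector gene is detected. Divide positives by total cells for each donor and cell type. Report depth-normalized NP among positives separately, because reaching more cells need not mean more RNA per cell.
5. Verify that mocks are negative and that signal concentrates in monocytes and dendritic cells. Mocks cannot expose ambient viral RNA, so inspect lymphocytes and empty droplets from exposed cultures too. Raise the threshold if their background is appreciable.
6. Within each cell type, compare host expression among positive, exposed negative and mock cells.

Consider custom primers only if signal remains poor despite independent evidence of infection, such as reporter flow cytometry. Absolute sensitivity is unknown, so negative cells may hide infections, and RNA detection does not prove productive infection. Support is limited to GEM-X 5′ chemistry under narrow culture conditions, so pilot any move to 3′ kits, non-replicating vectors or in vivo samples.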